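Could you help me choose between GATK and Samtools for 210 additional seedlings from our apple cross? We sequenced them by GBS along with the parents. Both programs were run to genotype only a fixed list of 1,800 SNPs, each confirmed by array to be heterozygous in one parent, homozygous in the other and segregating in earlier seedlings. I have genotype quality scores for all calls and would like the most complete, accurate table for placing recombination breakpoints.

The usual approach is to compare errors at shared, segregating markers, and its weakness is that it overlooks false SNPs created at monomorphic sites. That matters when callers discover their own variants, since one that overcalls heterozygotes can add many such sites unnoticed. Your programs genotyped only a list already confirmed to segregate. Those markers are the whole output, so the ordinary comparison is right for you.

1. Remove poorly sequenced seedlings and any that do not belong to the cross.
2. Filter each output at a range of genotype quality cutoffs, because the two scales are not equivalent. Retain markers called in roughly 80% of plants or more.
3. Use the array genotypes as the parental truth. Each marker is AA×Aa, so count aa seedlings and parental calls that contradict the array.
4. Plot errors against retained calls, and take the program with fewer errors at the completeness you need.

A false heterozygote in a seedling is still a legal genotype here, so this count will miss it. As usual, check for roughly 1:1 segregation and inspect apparent double crossovers around single markers before fixing the breakpoints.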